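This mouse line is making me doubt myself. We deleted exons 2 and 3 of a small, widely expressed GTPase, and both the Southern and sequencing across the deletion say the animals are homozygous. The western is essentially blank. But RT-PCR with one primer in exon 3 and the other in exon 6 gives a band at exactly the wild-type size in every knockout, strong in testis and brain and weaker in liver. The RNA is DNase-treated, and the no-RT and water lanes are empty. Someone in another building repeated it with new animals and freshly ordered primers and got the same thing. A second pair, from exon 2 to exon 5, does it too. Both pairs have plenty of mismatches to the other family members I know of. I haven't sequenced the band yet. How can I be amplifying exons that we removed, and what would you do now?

You are most likely amplifying a transcribed processed pseudogene or retrogene, a spliced copy of your gene's mRNA inserted elsewhere in the genome. It would retain exons 2 and 3, give wild-type sizes with both pairs and survive your deletion. Because the template is RNA, DNase and no-RT controls wouldn't expose it. Small GTPases have many such copies, and strong testis expression is typical. Your knockout is probably fine.

I'd work in this order.

1. Sequence the knockout band alongside the wild-type one. Consistent differences from the reference would identify a copy, and the wild-type trace may show double peaks at those positions. If the knockout trace is mixed too, clone the product and sequence several clones, since one band can contain several copies.

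2. Search the mouse genome with that read and the full cDNA using BLAT. Look for an intronless hit elsewhere, including within other genes' introns, and check your primers against it. It may be unannotated, so it needn't appear on any list of family members.

3. Run the same PCR on RNase-treated knockout genomic DNA. A cDNA-sized product shows that an intronless copy exists, even if your strain has one that the reference lacks. You can do this today with tail DNA.

4. Redesign the RT-PCR with one primer in the deleted exons and the 3' ends on bases that distinguish the real gene. It should amplify wild type only. Alternatively, digest your current product with an enzyme that cuts only the real gene's sequence, using its cloned cDNA as a digestion control. Only wild type should give the cut fragments. Also run exon 1 to exon 6 and sequence any shorter product, to see whether the deleted allele could encode a truncated protein.

If the band matches the reference perfectly, a very recent retrocopy is still possible. But if the genomic PCR is also negative, look for displaced or duplicated exons by copy-number PCR or a Southern probed with exons 2 and 3, since a flanking probe could miss them.

Finally, check whether the copy has an intact reading frame, and blot testis and brain if you haven't. A functional retrogene could explain any faint western signal, or escape your antibody altogether, and might mask a phenotype in those tissues.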